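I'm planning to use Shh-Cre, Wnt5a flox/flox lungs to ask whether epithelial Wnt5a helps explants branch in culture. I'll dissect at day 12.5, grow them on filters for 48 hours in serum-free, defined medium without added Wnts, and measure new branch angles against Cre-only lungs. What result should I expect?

Most people would worry about Wnts in the medium, but your recipe rules that out. I'd look at the assumption that one intervention affects every cell in a class. When coverage is patchy, the missed cells can sustain normal function, and the class's contribution gets underestimated. Brain tracing has a related weakness: small injections miss the earliest-born neurons, and treating all unlabelled cells as another type can reverse the apparent order of their births.

In your explants, any epithelial cells retaining Wnt5a could provide it to those around them. You may therefore see little difference, and be tempted to credit everything to the mesenchyme.

In embryos, Shh-Cre can give normal branching although later-acting Sox9-Cre produces defects. Incomplete deletion is the probable reason, but it is inferred, and other groups' results are mixed, so check rather than count on either outcome in culture. Fix some explants at the start and end, and score epithelial cells with a probe inside the floxed exon. If possible, culture Sox9-Cre mutants too, with their own controls, and look for deletion in cartilage precursors before attributing a defect to epithelium. Unless loss is nearly complete throughout, write: "No branching defect was detected in Shh-Cre mutant explants over 48 hours; this does not exclude a requirement for epithelial Wnt5a."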